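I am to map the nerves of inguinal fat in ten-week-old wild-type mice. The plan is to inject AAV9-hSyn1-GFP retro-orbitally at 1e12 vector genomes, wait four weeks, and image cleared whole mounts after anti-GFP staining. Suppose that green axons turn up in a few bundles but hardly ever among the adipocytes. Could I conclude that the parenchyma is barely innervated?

I would be reading absence of label as absence of cells, with only the tool's name to assure me that it reaches them all. Such tools often skip particular subtypes, whose contribution then gets written off. I remember that a fly driver named for the peptide sNPF lights up some brain regions reliably, yet rarely marks the clock neurons reported to contain it, possibly because it carries only part of the gene's regulation.

My equivalent is a promoter named for synapsin. Any axons that it skips would make the fat look emptier than it is, and I might dismiss a real nerve supply.

So I couldn't conclude that. In this depot, systemic AAV9-hSyn1 can miss both tyrosine hydroxylase (TH)-positive and CGRP-positive axons, although most local nerves contain synapsin. Anti-GFP doesn't recover them. The reason is unknown and other labs' results are mixed, so I need my own pilot. I'll keep the dose and wait, but use EF1α, which labels both classes with less non-neuronal background than CAG. Then I'll co-stain for TH and CGRP, and score what fraction of each carries GFP in bundles, around vessels and in the parenchyma.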